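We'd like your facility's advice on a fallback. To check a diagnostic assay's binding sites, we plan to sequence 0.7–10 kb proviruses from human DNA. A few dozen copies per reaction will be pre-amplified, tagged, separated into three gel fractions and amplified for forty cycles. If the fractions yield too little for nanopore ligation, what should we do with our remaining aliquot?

Separating competitors in advance usually reflects a forecast that a small lead, repeated often enough, will become a monopoly. When the lead is guessed and the process can be reset partway, that forecast is unreliable. Here it overstates takeover by short proviruses, and another gel would risk your last templates, along with the binding-site variants they carry.

Leave the aliquot unfractionated and split the cycling. Four rounds of ten cycles give enough DNA for ligation with bands from 700 bp to 10 kb, probably because reagents are restored and primer artifacts cleared.

After pre-amplification and tagging, amplify all the product with universal primers and LongAmp Taq, extending for ten minutes at 65°C. Between rounds, use 1.0× beads, elute in 30 µl and seed fresh mix with 10 µl. Send us the final cleaned product, and we'll check its size range before ligating.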